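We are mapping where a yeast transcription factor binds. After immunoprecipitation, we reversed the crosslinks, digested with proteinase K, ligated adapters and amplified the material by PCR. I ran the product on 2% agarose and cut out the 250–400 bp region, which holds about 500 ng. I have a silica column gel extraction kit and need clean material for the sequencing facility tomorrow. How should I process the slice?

Follow the kit's standard instructions, which is the right choice here. Extra care is needed when the material being recovered is protein, which can bind silica and resist elution unless about 1% thiol reductant is added before the gel is heated. Your slice contains PCR-amplified DNA, so that problem does not arise and a reductant offers nothing.

Dissolve the slice in the supplied buffer, load the column, wash, and spin it dry. Elute with the kit's Tris buffer, then check concentration and fragment size before submitting the library.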